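Stray membrane vesicles can take nearly all the dye meant for virus-like particles in the same tube. A bright preparation then says little about the particles, and labelling vesicles alone tests whether they explain the glow.

Seaweed chemists face something similar when they weigh a calcium precipitate as alginate. After mild extraction, much of the pellet is other material, which only compositional analysis reveals. Both totals conceal how little the named ingredient contributes.

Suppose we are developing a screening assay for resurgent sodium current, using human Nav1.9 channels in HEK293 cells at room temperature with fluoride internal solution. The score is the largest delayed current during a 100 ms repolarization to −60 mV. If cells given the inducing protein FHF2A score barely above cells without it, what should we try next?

This score also pools contributors, and a large unwanted one can swamp the target. Like the vesicles or the pellet's impurities, a slowly growing, persistent current supplies signal of its own. It needs no FHF and is probably window current, from channels recovering and reopening. Counting it gives negative controls false resurgence, so a usable assay might be abandoned.

Before changing the cells, look earlier: FHF-mediated resurgence peaks around 2 ms. Include −85 mV, where it is strongest, and superimpose normalized traces to find the hump that controls lack. Score only from the fading of their initial tail current, about 4 ms or sooner, to the onset of slow growth. Subtract leak and normalize to peak transient current, but leave the late current out of the calculation entirely.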